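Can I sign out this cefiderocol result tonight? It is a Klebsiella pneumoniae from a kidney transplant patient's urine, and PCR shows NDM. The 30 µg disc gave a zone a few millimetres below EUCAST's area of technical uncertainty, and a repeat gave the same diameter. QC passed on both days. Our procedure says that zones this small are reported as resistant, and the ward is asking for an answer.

Sign it out as pending, and tell the ward that the drug has not been ruled out. NDM-producing Klebsiella often give falsely resistant cefiderocol zones, including below the uncertain range. Repeating the disc repeats any bias from your agar and disc brand, and passing QC does not exclude a problem with isolates near the breakpoint.

Get an urgent broth microdilution MIC. You need iron-depleted, cation-adjusted Mueller-Hinton broth, because iron affects uptake of this drug. If you use a validated kit, look at EUCAST's warnings first and follow its reading instructions. Otherwise, inoculate 5 × 10⁵ CFU/mL, incubate for 18 ± 2 hours at 35 ± 1°C in air, and read the lowest concentration leaving faint haze or a button smaller than 1 mm. Susceptible means ≤2 mg/L, provided your current table agrees. The isolate may still prove resistant.

Then amend your procedure to confirm every resistant or uncertain zone in such organisms. The supporting evidence is limited and lacks patient outcomes, so keep paired results to see how your own materials perform.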